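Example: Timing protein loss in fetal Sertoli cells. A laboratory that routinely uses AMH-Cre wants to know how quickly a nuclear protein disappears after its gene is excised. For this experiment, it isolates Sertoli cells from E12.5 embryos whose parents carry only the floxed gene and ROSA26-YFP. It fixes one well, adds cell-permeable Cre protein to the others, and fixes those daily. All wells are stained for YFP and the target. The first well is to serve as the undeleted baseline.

The telling detail is that neither parent carries Cre. Embryos with the Plekha5-inserted AMH-Cre can show essentially complete Sertoli labeling by E12.5 and lose protein about a day later. Its cited E14–15 date is only an upper bound, so documenting onset requires earlier samples. Laboratories' results vary, and users should check their own colonies. Here, however, recombination cannot begin until Cre is added, so the baseline is valid. Proceed normally: score the fraction of YFP-positive cells lacking protein each day, and report the interval in which loss occurs.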